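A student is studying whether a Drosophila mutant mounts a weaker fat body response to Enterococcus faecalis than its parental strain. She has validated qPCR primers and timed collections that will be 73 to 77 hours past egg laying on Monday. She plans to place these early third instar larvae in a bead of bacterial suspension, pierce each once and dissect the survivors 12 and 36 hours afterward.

Question 1: Which change matters most, and why?

Answer: She should pierce under mineral oil. In aqueous liquid, the pressurized body regularly ejects gut and fat body, spoiling the tissue she needs even when her technique is careful.

Question 2: How should she infect and handle the animals?

Answer: She first coats rinsed larvae with a quick dip in bacteria (OD600 10 in PBS). She then submerges them in 50 µL of oil on roughly eight sheets of parafilm and pierces abdominal segment 7 or 8 from the side, using tungsten tapered to about 1 µm. Ten minutes in oil on ice precede fresh food. Sterile-wounded and unwounded controls for each strain and harvest get clean oil and identical chilling. Wounded larvae qualify only with a melanized clot and no extruded tissue.

Question 3: What must she verify?

Answer: Because only informal experience supports oil, she should first tally extrusion after cooling and next-day survival. She must also show that 16S rRNA, relative to a host transcript, exceeds the uninfected background. Host gene induction cannot prove infection.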